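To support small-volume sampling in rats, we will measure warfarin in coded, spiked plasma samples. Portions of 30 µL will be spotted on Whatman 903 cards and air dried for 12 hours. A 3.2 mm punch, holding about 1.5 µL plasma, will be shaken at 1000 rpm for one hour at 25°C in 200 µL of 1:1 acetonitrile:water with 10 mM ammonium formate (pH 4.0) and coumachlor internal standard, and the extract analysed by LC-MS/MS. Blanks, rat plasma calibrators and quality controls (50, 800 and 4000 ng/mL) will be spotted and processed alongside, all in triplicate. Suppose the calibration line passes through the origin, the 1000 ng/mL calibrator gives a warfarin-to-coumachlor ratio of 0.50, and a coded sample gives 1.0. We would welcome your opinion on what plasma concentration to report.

I start by following a warfarin molecule onto the card. It arrives bound to albumin and sits for twelve hours as the water evaporates, conditions under which it is chemically stable. It then spends an hour shaking in 50% acetonitrile, which loosens protein binding. At pH 4 it is mostly neutral and dissolves readily in that mixture, so I expect it to reach the instrument intact.

Could much of it stay trapped in the paper or dried protein? Coumachlor, arriving in the solvent, would not correct that loss. But warfarin in the calibrators goes through the same drying and extraction, so any consistent loss is already in the slope. For a true 1000 ng/mL sample to give this ratio, it would need twice the calibrator's recovery. I see no reason for that in identically treated spiked plasma, particularly with over a hundred volumes of solvent, and the QCs at 800 and 4000 ng/mL would reveal concentration-dependent recovery.

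With the QCs passing, I would report 1000 × 1.0/0.50, which is 2000 ng/mL (2.0 µg/mL). No dilution or recovery correction is needed, because the calibrators are already expressed as plasma concentrations.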